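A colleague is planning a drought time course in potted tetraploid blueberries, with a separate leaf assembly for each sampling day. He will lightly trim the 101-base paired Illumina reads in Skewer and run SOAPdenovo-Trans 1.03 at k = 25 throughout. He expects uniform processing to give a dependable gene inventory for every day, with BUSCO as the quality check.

Uniform processing will not protect these inventories. This combination sacrifices roughly half the BUSCO recovery available with strict trimming, even though light trimming usually benefits Trinity and Trans-ABySS a little.

He should run Rcorrector on each day's reads, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, accepting that almost a quarter may go. Strictly filtered reads can also bring SOAPdenovo-Trans level with Trinity's completeness, or ahead, at k = 21 or with multiple k-mers. He should compare those options and apply the winner to every day.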